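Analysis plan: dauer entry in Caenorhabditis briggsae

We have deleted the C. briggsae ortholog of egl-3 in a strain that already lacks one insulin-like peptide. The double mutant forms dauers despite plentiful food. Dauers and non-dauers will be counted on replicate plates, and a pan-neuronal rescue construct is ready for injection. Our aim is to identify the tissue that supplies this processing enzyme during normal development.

The primary comparison will be between tissue-specific knockouts of the endogenous gene and their insulin-deficient parent. We will target neurons, intestine and both together. Neuronal rescue alone cannot meet our aim, since a transgenic convertase may work from cells that make no detectable substrate, perhaps after being secreted. For insulin-dependent dauer entry in C. elegans, an intestinal supply can be at least as effective as a neuronal one.

That evidence is narrow, and findings vary among laboratories without explanation. Other traits are restored completely from certain neurons and not from intestine. We will therefore test C. briggsae directly by expressing the enzyme in neurons, intestine and a tissue where reporters show it to be absent. Non-transgenic siblings will provide the negative controls.

Each line will be scored as (M − T)/(M − B), using the dauer frequencies of the double mutant (M), transgenic animals (T) and insulin-deficient parent (B). Tissues will be ranked only at comparable expression, with single-copy confirmation. A tissue that rescues but tolerates verified removal will be reported as sufficient but not individually required.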